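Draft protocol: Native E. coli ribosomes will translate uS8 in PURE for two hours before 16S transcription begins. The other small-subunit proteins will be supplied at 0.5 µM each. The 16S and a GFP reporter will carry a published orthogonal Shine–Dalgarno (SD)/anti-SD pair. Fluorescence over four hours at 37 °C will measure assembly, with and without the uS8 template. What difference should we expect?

Comments: Late arrival of an early-binding protein is the obvious concern, but the two-hour head start covers that.

Less obviously, the machinery that makes the part stays in the tube while the product is assayed. If it responds to the assay at all, it lays a floor under every reading. Here native ribosomes may translate GFP in both arms, shrinking the fold difference and suggesting assembly without uS8.

Expect more light with uS8, but the ratio can't be predicted until you test this SD in your own mixture. Depending on the lab, leak runs from undetectable to roughly a tenth of normal expression.

1. Assay the candidate and a normal-SD reporter with native and engineered subunits separately, including a blank without 16S.
2. Divide native output on the candidate by native output on the normal reporter to obtain leak.
3. If it exceeds background, consider complementing both the standard strong SD and the anti-SD, which can reach background, about 2%. Preserve spacing, supply purified bS1 and repeat the assay.
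4. Keep a normal SD on the uS8 gene. New subunits may read it too, provided native ones ignore GFP.
5. Proceed with the pair combining low leak with a high ratio of matched to native output.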